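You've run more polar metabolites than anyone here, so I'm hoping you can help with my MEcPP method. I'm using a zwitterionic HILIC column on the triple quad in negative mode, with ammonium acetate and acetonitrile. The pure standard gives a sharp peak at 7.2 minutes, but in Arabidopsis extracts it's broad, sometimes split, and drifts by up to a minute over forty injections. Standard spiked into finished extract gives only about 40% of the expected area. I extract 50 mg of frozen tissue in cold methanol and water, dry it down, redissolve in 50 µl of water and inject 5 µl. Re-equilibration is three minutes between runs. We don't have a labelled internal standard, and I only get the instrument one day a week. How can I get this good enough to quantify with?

Your biggest problem is probably injecting in water, the strong solvent in HILIC, together with a very concentrated extract. Short re-equilibration likely explains the drift, and the low spike response points to ion suppression, since you spiked after extraction.

1. Change the injection solvent. Redissolve in 40 µl water, add 60 µl acetonitrile, chill, spin hard and inject 2 µl. This also puts fivefold less matrix on the column. Prepare standards identically, and avoid much more acetonitrile, which can precipitate phosphorylated metabolites.
2. Re-equilibrate for at least ten column volumes, roughly eight to ten minutes for a 2.1 × 100 mm column at 0.3 ml/min. Include a few minutes of aqueous-rich wash in each run to clear salts.
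3. Keep ammonium acetate at about 10 mM throughout the gradient. If the peak still tails, try pH 9, provided your column tolerates it. Polymeric versions do, but many silica ones do not.
4. Dilute away the remaining suppression. Run pooled extract neat and diluted two, five and tenfold, each with and without a spike. Choose the least dilution giving about 80 to 120% of the expected added signal, with the endogenous peak still at least ten times the noise.
5. Calibrate by spiking pooled extract at about six levels, allowing for endogenous MEcPP. Compare slopes in control and stressed or mutant extracts, and spike some samples before extraction to measure recovery.

Prepare everything beforehand and give your next instrument day to the solvent comparison, dilution series and repeat injections. For real batches, condition with five extract injections, randomise the samples and run a pooled QC every eight or so, aiming for a CV below 15%. Freeze single-use QC aliquots at −80 °C so that you can compare weeks.

If suppression persists, make the gradient shallower around MEcPP or use standard addition for each sample, which is slower but works without a labelled standard.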